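A replication biochemist would naturally assume that a mutant known for blocking ATP hydrolysis blocks only that. But Orc4-R267A, in the yeast complex that recognises replication origins, also loses ATP-stimulated DNA binding under stringent conditions. Hydrolysis gets blamed for both defects.

Similarly, trimming the last residue from a protein's docking motif for 14-3-3 proteins weakens docking, but also reduces the phosphorylation that docking requires. In cells, the affinity loss looks far worse than it is. Each alteration does two kinds of damage.

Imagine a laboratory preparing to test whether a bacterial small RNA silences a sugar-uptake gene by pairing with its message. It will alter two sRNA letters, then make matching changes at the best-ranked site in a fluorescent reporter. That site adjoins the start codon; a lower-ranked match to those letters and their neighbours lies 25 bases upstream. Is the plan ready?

Here again, a small edit touches something with two possible uses, and a single measurement will lump the losses together. The sRNA letters resemble that overworked final residue. If silencing requires both contacts, mending one leaves it broken, and a real interaction gets rejected.

How often this happens is unknown, but the same sRNA bases can pair at two sites, and a real site's mutation can leave normal sRNA still working. The laboratory should search the leader and early coding region for every match, then compensate the sites individually and together. Each reporter needs testing with normal sRNA, mutant sRNA and empty vector before anyone rejects direct pairing.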